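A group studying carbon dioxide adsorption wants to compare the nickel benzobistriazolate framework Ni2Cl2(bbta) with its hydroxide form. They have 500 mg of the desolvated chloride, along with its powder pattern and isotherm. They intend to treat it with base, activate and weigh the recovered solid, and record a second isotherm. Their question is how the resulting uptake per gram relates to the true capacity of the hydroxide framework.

An analyzer divides gas adsorbed by total sample mass. If a fraction w is nonporous, then q(measured) ≈ (1 − w) × q(framework). A sample containing one-fifth metal hydroxide therefore reads about one-fifth low, even with all its chloride gone.

Keeping w small starts with the base. In the cobalt analogue, KOH can produce significant Co(OH)2, presumably because abundant hydroxide competes with the linker for metal. What is needed is a large reserve of hydroxide delivered at low concentration. For a weak base, [OH⁻] ≈ √(Kb × C). Ammonia has Kb = 1.8 × 10⁻⁵, so a 1 M solution gives about 0.004 M. Yet 1 mL per mg provides over a hundred equivalents of base per chloride.

This leads to the cobalt recipe of three room-temperature treatments with fresh 1 M aqueous ammonia, each lasting 24 hours at that ratio.

Laboratories have had mixed outcomes even with cobalt, and ammonia could extract nickel as ammine complexes. Try 20 mg in 20 mL first. Watch for colored supernatant, and check diffraction, residual chlorine and carbon content before committing the rest.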